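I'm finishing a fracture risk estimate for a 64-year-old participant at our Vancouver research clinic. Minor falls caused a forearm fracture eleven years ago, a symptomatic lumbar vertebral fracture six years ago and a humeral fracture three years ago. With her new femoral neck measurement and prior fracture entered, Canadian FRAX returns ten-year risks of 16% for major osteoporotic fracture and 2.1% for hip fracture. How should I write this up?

Report about 21% and 3.6%, with the calculator's values alongside. FRAX registers that she has fractured but misses the extra risk from where and how often.

Because she has at least two qualifying fractures, all over two years old, multiply 16% by 1.3 and 2.1% by 1.7. Her vertebral fracture would justify the 1.3 by itself, but apply it only once. Classify her afterwards, which puts her above the usual 20% and 3% thresholds. Describe the results as approximate, especially for the hip, because the multipliers have only been validated internally.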